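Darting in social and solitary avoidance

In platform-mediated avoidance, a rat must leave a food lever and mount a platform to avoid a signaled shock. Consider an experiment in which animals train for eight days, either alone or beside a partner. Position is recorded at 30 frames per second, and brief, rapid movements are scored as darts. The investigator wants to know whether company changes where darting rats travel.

An animal is already moving before it exceeds a speed threshold and is still moving after it falls below. A quarter-second dart at 28 cm/s spans just 7 cm. Labels drawn from so short a segment can make shuttling between goals resemble activity at one goal.

Each dart should therefore be classified twice, first from onset to offset and then from onset − 1 s to offset + 1 s. The categories are platform, lever, both and neither. Counts and kinematics come from the shorter interval.

For each interval, model the log odds of each category against “neither” using group, day and their interaction, with animal-specific intercepts and day slopes. Report predicted probabilities from both models, as a rare reference category makes coefficients misleading. A group difference confined to the shorter interval concerns where rats run fast and does not establish different routes.

The typical size of the undercount is unknown, so inspect video and vary the margin from 0.5 to 2 s. Attribute differences to company only when chambers and platforms match. Darts already scored from rest to rest need no extension.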